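How can the same brain be both rich and poor in soluble amyloid? Apparently it depends on the centrifuge. Mice with loosely packed plaques can top the ranking after a middling spin and fall to the bottom after a fierce one, probably because crumbled plaque stays suspended only in the first.

My other reading concerned mapping a ligand's contacts on a membrane complex. After labeling, partial digestion and a gradient, one well-labeled fragment can end up far from the main band, possibly freed by detergent. A map drawn from that band gives too much credit to the pieces that stayed.

Either way, choosing which fraction to keep also chooses which forms of the target get counted.

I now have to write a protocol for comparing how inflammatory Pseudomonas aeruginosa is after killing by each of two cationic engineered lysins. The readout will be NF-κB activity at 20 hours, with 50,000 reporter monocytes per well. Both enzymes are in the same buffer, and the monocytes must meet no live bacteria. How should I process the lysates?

A sterilizing filter would divide my material as the hard spin does, and I'd be reading one fraction as though it were the whole gradient. Lysins may tie lipopolysaccharide, peptidoglycan and DNA into large particles. Both lysates could read low, and whichever enzyme clumps more could falsely look gentler.

Passage through 0.22 µm can remove the whole NF-κB signal, although the evidence covers just one enzyme and strain. Luckily, I don't need to fractionate at all. I'll pilot each lysin to complete killing, neutralize an aliquot and plate 100 µL, insisting on no growth overnight at 37°C. Then I'll add 20 µL of well-mixed, unfiltered lysate to 180 µL of cells with suitable antibiotics. Each lysate gets a filtered twin to gauge the loss, but I'll rank the enzymes on the unfiltered samples.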